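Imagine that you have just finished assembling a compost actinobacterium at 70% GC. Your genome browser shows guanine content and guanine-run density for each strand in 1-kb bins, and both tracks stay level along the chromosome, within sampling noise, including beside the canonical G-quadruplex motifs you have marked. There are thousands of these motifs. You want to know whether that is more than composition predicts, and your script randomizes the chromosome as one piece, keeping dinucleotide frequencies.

When would that script fool us? It would do so if the motifs lay in extended G-rich neighborhoods, as they often do in low-GC bacteria. Those neighborhoods generate many matches by accident. Mix their guanines into the rest of the chromosome and the simulated counts fall, so the real genome looks special. In that situation we have to hold composition fixed within windows of about a kilobase.

Now recall your browser tracks. They are level, even next to the motifs. The high GC content might have led us to hope for that, but the tracks actually show it. The chromosome average describes each neighborhood, and mixing has no patches to destroy.

So run the script as written. Produce a thousand randomized chromosomes and apply one search rule to both strands throughout. For p, take one plus the number scoring at least as high as yours, over 1,001. Present the counts with log2((observed + 0.5)/(mean randomized count + 0.5)). You may read a significant excess as enrichment of predicted motifs, while folding and selection remain separate questions.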